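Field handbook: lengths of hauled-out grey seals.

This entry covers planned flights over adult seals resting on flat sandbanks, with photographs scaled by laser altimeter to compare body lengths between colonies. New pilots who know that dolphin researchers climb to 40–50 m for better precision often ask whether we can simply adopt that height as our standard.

That advice holds for straight, stationary dolphins photographed with a 25 mm lens, a Micro Four Thirds camera and laser scaling. Staying at 16 m gives them roughly 2–3% scatter instead of roughly 1%. For seals, 45 m is only a candidate.

1. Calibrate the lens and tilt-correct any altimeter fixed to the airframe, because scale errors pass directly into length.
2. Lay a measured, seal-length target on an empty sandbank. Knowing the true length lets you detect bias.
3. Photograph it at 16, 30 and 45 m, making about ten separate hovers at each. Frames from a single hover can share an error and look misleadingly consistent.
4. Have the usual analyst mark the images, since the benefit of height depends partly on who measures.
5. Calculate the standard deviation and mean error for each height. A sharp picture guarantees neither repeatability nor accuracy.
6. Among heights permitted over the colony, adopt the one with the least scatter and tolerable bias as the standard for that drone.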